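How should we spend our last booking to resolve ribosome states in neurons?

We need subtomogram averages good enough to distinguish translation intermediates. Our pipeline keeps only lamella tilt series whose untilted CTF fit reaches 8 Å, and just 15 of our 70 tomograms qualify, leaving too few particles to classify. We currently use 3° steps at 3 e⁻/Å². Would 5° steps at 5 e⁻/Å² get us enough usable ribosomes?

Mill thinner before that booking. To find how thin, plot untilted fit resolution against measured local thickness for all 70 tomograms, and aim for the thickness where fits reach 8 Å. Your filter tests a quantity that follows thickness. Going from 3 to 5 e⁻/Å² mainly boosts the confidence score, so about the same fraction would fail. Stay at 3°, since 5° also tends to hurt ribosome picking and averaging. The thickness trend is correlational, so confirm on your first new lamellae that more series pass.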